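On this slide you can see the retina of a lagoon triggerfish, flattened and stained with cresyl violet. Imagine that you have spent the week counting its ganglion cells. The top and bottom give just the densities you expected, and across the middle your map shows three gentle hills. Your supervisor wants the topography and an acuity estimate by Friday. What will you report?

Report nothing until you have checked the stain. Thick vitreous can grip hardest along the central meridian, leaving the densest cells too pale to count. One tall ridge then becomes three hills, perhaps half or a third its height, and acuity falls too. The edges still look fine. So compare the valleys with those edges. Are the cells dark and widely spaced, or faint? If faint, clean another retina thoroughly and confirm even staining before counting. The evidence here is limited, so believe the hills if clean retinas keep showing them.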